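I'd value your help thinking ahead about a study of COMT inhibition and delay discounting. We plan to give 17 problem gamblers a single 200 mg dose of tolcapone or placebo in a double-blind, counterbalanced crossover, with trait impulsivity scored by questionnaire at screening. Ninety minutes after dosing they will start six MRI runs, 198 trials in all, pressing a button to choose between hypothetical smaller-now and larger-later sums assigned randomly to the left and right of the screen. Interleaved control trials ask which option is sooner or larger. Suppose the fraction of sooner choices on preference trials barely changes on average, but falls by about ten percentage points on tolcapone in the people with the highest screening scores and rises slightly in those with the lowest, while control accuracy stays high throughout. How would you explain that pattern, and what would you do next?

The random assignment of options to left and right matters here, because a dopaminergic drug could affect button pressing as well as valuation. A favoured finger or a tendency to repeat movements would land equally on sooner and later options, however, and faster or slower pressing would not itself change which was chosen. Enough stray presses to move choices by ten points would also spoil the control trials, where accuracy stays high. A motor effect does not explain this pattern.

The natural reading is that tolcapone changes preference in a baseline-dependent way. COMT accounts for much of dopamine clearance in prefrontal cortex, so inhibiting it should raise dopamine there. On an inverted-U account, highly impulsive people start below the optimum and become more patient, while the least impulsive start near it and gain nothing or slightly overshoot. These opposing shifts dilute the average. Because you scored impulsivity separately at screening, the relationship is not the regression to the mean that comes from sorting people by their placebo choices.

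Next, I would fit a trial-level mixed model with a drug-by-impulsivity interaction, keeping impulsivity continuous and including session order. Then I would ask whether individual shifts track drug-related changes in prefrontal activity or frontostriatal connectivity. Seventeen people will give an imprecise slope, and the dopamine account remains an inference, so follow with a larger, preregistered replication that includes COMT Val158Met genotype.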